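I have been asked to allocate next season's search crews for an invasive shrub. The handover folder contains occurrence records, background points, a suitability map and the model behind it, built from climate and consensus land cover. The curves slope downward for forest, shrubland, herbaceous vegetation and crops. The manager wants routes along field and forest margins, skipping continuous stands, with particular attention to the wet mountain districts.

Before drawing any routes, I need to map each pixel's largest class score and see whether the suitable sites sit where it is low. I will use every land class, even those the modeller discarded, and leave out open water. There is no standard threshold, so I will compare this maximum at the records with its spread across the background.

My reason is that four contrasting classes fall and nothing rises. These scores partly express agreement between source maps, and cloudy mountains are often mapped poorly. An unbroken stand that receives conflicting labels can look just like a margin. I could end up telling crews to skip the very stands that hold the shrub.

If the maxima are low there, I cannot justify searching only margins. They might still be the right places, but I would need field visits or independent, sharper imagery to know. Calculating Shannon diversity from these layers would settle nothing, because conflicting labels raise that too. Until I have outside evidence, the routes will cover interiors as well.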